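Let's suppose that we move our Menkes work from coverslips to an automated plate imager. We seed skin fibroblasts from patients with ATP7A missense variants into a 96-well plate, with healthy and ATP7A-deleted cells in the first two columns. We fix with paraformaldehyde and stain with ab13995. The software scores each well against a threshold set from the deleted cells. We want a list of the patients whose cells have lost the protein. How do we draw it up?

Some missense fibroblasts give no convincing ATP7A stain while containing normal amounts of the protein. Automating the photography leaves you with the same stain, so expect around a third of your unstained lines to give a normal Western band. Adding qPCR won't sort them, because normal transcript levels also occur with exon skipping and no detectable protein.

Treat the software's negatives as your list of lines to blot. Run each beside healthy and deleted lysates, equally loaded. Strike off those with normal bands, and report loss only where the band is reduced or absent.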